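Can adding more reagent slow a reaction? Lysine hydrochloride, used to stop the cross-linker glutaraldehyde, forms a coloured product with it. Raising the dose speeds colour formation at first and then slows it, probably because salt accumulates along with the lysine.

Any control that changes two things at once can behave this way, with the unwanted effect still growing after the wanted one has levelled off.

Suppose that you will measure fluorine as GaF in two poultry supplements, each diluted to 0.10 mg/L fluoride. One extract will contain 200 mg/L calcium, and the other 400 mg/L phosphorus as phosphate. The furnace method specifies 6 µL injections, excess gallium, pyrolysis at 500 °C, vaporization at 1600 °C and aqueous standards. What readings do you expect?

Look for the control that is set high and has more than one effect. Heat forms GaF, but also acts on the rest of the extract.

| Part | Quenching | Furnace |
|---|---|---|
| Control | Lysine dose | Vaporization temperature |
| Wanted effect | Faster reaction | GaF formation |
| Side effect | Slowing, probably by salt | Probable CaF formation, and phosphate absorption |

The match tells you where to look, but the directions and sizes must be learned. Calcium lowers the reading to roughly 0.08 mg/L, while phosphate's overlapping spectrum lifts it to roughly 0.15. Two equal extracts would seem to differ almost twofold.

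To limit both errors, vaporize only just hot enough for efficient GaF formation. Scan standards and extracts from 1000 to 1600 °C and select a temperature slightly above the maximum, normally 1300 °C. The calcium extract should then read correctly, although the phosphate extract may remain about a fifth high. Standard addition will not cure that remainder, so dilute further if the blank allows, and check against a fluoride electrode.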